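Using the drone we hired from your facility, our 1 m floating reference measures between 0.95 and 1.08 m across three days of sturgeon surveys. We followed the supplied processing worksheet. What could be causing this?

The likeliest cause is error in the height entered in the worksheet. Calculated length scales directly with height, so at 20 m, for example, your results would need heights from 1 m too low to 1.6 m too high. The drone's standard height reading is barometric and relative to takeoff, so it drifts and ignores how far the launch point is above the water.

The quickest check is to tape the reference, then plot its estimates against time, marked by flight. Steps between days or launch sites suggest a takeoff offset, which you fix by adding the launch height above that day's water level. A trend within flights suggests drift, which the reading on landing lets you roughly correct. If you used laser heights, which can be off by several times their specification, look instead for dropouts over water, uncorrected tilt or a clock mismatch with the camera.

If neighbouring frames disagree, suspect the images. A reference spanning only 50 pixels changes by 4% with a one-pixel error at each end, and glare or waves make that easy. Measure one frame five times, and if the results differ by more than about 1%, use sharper frames or fly lower. Flying lower magnifies the effect of any height error, so first compare the reference's scatter over several hovers at each height. Error that follows position in the picture indicates lens distortion or camera tilt, so keep to centred targets with the camera straight down.

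If one batch is still off by a fixed percentage, check that its image width and recording mode match the worksheet, since video, stills and resized exports need different values.

You can rescue frames containing both fish and reference by scaling directly from the reference. Otherwise, use the nearest reference shot from the same flight, or report roughly 8% uncertainty if there isn't one. Submerged sturgeon will still read slightly short, so favour fish near the surface.

Next time, use a rigid 2 to 3 m reference with contrasting ends, and photograph it at survey height at the start and end of every flight.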